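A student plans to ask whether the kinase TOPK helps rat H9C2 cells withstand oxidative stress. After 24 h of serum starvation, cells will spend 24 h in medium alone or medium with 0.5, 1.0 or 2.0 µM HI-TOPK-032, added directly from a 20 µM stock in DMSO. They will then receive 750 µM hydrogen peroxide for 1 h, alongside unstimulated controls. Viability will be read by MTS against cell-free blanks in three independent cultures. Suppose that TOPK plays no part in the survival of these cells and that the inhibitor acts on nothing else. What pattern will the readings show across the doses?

If TOPK is irrelevant and the inhibitor has no other target, I would initially expect flat readings across doses. But I need to work out what the cells actually receive. Reaching 0.5, 1.0 and 2.0 µM from a 20 µM stock takes dilutions of 40-, 20- and 10-fold, giving 2.5%, 5% and 10% DMSO. The medium-only cells get none.

I picture a cell already deprived of serum for a day. The addition first draws water out of it, then DMSO enters and disturbs its membranes and mitochondria for 24 hours. Cells usually tolerate roughly 0.1–0.5%. At 2.5% I expect reduced metabolism, at 5% substantial injury, and at 10% widespread rounding, detachment and death. Any medium change adds another osmotic shock and removes loose cells. By the time peroxide arrives, many cells at the top dose will already be gone.

Could DMSO protect them by scavenging hydroxyl radicals? It might offset some peroxide injury at the lowest dose, but it cannot rescue cells killed beforehand. Cell-free blanks correct for neither effect.

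I therefore expect MTS readings to fall with dose in both unstimulated and peroxide-treated wells, probably approaching background at 2.0 µM. Peroxide should lower the signal further where viable cells remain, with the gap shrinking near the floor. This would mimic a survival role for TOPK while being caused by solvent. I would make a stock of at least 2 mM and match DMSO at 0.1% or less in every well, including controls. The readings should then be flat across doses.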